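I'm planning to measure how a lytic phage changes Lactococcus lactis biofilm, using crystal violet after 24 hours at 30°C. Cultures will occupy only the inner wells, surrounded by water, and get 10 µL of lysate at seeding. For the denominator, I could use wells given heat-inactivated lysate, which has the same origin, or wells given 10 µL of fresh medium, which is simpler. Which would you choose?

Edge evaporation is what people usually fret about, but your water-filled border takes reasonable care of that.

I'd think harder about letting a processed material stand for no treatment. However well matched it seems, it may already have shifted the outcome, and you then see only the distance from that shifted point. Fungal geneticists meet this when they put a gene under an off switch. The strain can be impaired with the gene still on, so switching it off reveals only part of what the gene does.

Your heated-lysate wells could be similarly abnormal from the start. If they carried extra biofilm, stimulation by live phage would look weaker, and removal stronger, than it really was. A baseline that was 30% too high would make an ineffective phage appear to remove 23%.

Heat-inactivated stock can increase biofilm in Shewanella. The reason is unknown, so you can't assume that live stock shares the effect and cancels it. Not every lab sees it, and you'll need to find out whether Lactococcus responds.

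So divide by the fresh-medium wells, and run identically diluted heated lysate as a treatment in its own right. In each independent experiment, subtract blanks and report both live/medium and heated/medium. The second ratio should sit near one if your heated lysate is neutral.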